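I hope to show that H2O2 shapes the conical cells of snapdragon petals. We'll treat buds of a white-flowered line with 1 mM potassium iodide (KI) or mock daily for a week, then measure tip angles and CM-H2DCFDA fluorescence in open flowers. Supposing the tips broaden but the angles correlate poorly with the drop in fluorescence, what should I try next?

Anthocyanin interfering with fluorescence would be the usual suspect, but your white line avoids that.

Consider instead that the whole gap between treated and control is being assigned to a single target. Where a treatment also reaches a neighbouring process, the gap measures both. In binding assays, for example, an unlabelled antibody fragment meant to displace a peptide-bearing tracer from its receptor can also reduce binding to nominally receptor-free cells, possibly by blocking nonspecific contacts. Receptor binding is then overestimated.

Peroxide's neighbour is superoxide. If it changes too, tip angle needn't track your dye, and adding flowers would only give a more precise estimate of a mixed effect.

In Arabidopsis, repeated KI can lower the peroxide signal of mature petals while raising their superoxide signal. That is unexplained and not consistent across labs or tissues, so in snapdragon it's only a suspicion. To settle it, divide matched petal pieces between your present dye and dihydroethidium, starting with 40 µM for 30 minutes. Leave detector headroom for brighter KI samples, and include a group given 5 mM n-propyl gallate, which should dim this stain. If KI brightens it, report both shifts instead of attributing the shape to peroxide loss. An untested next step is to titrate gallate into the KI until dihydroethidium matches mock, then see whether broadening persists.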